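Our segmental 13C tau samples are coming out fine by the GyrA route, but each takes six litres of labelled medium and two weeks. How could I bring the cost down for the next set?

The biggest saving is usually growing the cells unlabelled first. Grow in LB to an OD of about 0.7, wash, and resuspend in a quarter of the volume of labelled M9 with 4 g/L 13C glucose. Allow an hour's recovery, then induce in well aerated baffled flasks. Trial it with ordinary glucose and compare yield per gram.

Then make the labelled segment limiting, with a two to threefold excess of unlabelled partner, and ligate concentrated with about 50 mM MPAA. Tau tolerates denaturant, which helps here. To save time, make the unlabelled pieces in bulk and freeze aliquots.

If the labelled piece is your GyrA fusion, check for cleavage in the cells, which wastes label and often improves with cooler induction. If losses are high, try ending the segment in glycine, which often stays attached better and ligates well. This varies by construct, so check recovery unlabelled first, using 200 mM MESNA.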